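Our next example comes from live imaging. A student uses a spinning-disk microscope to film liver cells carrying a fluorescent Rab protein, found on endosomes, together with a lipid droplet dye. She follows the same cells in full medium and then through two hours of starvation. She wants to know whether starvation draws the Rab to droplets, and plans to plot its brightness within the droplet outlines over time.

A flat curve would tempt her to report no recruitment, although endosomes could be gathering just outside those outlines. Dividing by a surrounding ring could even suggest departure.

She should inspect profiles across droplets before and during starvation. If peaks are displaced, she should measure proximity throughout the movie. Threshold both channels, slide a window sized on pilot controls, and count droplet pixels m, Rab pixels p and their union u. Average min(m/p, p/m) × (m + p)/(2u) wherever both occur. Neighbors now count, though nearness does not prove contact.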